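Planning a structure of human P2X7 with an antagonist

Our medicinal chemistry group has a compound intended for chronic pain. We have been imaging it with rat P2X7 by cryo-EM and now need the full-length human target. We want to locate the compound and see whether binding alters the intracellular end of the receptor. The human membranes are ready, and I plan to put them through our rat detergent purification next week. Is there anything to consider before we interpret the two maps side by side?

You could wrongly conclude that your compound disorders the human cytoplasmic domains. Human P2X7 needs more cholesteryl hemisuccinate (CHS) at extraction than rat does. With the rodent level of 8 mM, the extracellular and transmembrane domains still reconstruct, while the cap, C-cys anchor and ballast can fade or vanish. That could easily pass for a drug effect.

Solubilize the human membranes in 40 mM dodecyl maltoside (DDM) with about 17 mM CHS. For a final 50 mL, use 1.02 g DDM and 517 mg CHS Tris salt, sonicating the stock until dissolved. Afterward, return to ordinary levels: 1 mM DDM with 0.2 mM CHS for affinity purification, then 0.5 mM DDM for size exclusion.

Freeze some compound-free receptor too, and classify early data in 3D. If many particles lack only the cytoplasmic region although the protein is intact on a gel, revisit CHS before crediting the ligand. The 17 mM figure rests on qualitative observations and has not been optimized. Your rat preparation can stay as it is.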